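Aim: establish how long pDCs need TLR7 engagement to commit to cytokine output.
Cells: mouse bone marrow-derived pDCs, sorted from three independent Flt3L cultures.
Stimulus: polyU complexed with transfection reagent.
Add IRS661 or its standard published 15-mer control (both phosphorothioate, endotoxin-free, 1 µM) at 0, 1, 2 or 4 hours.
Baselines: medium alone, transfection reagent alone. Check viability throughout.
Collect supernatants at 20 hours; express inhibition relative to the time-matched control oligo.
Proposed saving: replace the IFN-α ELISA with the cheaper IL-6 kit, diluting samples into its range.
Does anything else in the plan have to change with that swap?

Mouse pDCs make IL-6 as well as IFN-α after TLR7 stimulation, so the cheaper kit should have something to measure. In a whole Flt3L culture I would worry about IL-6 from conventional dendritic cells, but sorting largely removes that concern. The reagent-only wells cover IL-6 induced by the carrier, the oligos are endotoxin-free, and viability monitoring will catch apparent inhibition caused by death. Dilution takes care of assay range.

The two cytokines aren't equivalent reporters, though. IFN-α depends heavily on IRF7, while IL-6 relies more on NF-κB and IRF5, and they may need different durations of signalling. The stated aim is cytokine output, which IL-6 satisfies, but the commitment time will belong to IL-6 alone.

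That difference also makes me look at the denominator. Every result is expressed against the control oligo, as though that were the same as uninhibited stimulation. Phosphorothioate oligos can dampen TLR7 responses without a specific inhibitory motif, and as polyanions they may also disturb delivery of complexed RNA. A control that is acceptably neutral for one ligand and cytokine need not be neutral for another, so being standard doesn't establish that this 15-mer leaves polyU-induced IL-6 alone at 1 µM.

Would time matching cancel such an effect? It would isolate the extra inhibition due to IRS661, but the question concerns total dependence on TLR7. If the control suppresses strongly when added early and weakly when added late, the denominator shifts along the very axis being studied, distorting the apparent commitment time. This is only a risk, but neither listed baseline contains polyU, so neither can show the uninhibited response.

I would make the swap and add wells of complexed polyU without any oligo for each culture, within the same experiment. If the control-oligo wells match them, keep the planned normalization. If they differ, express both oligos against polyU alone and report the curve as the time at which IL-6 escapes oligo inhibition, without attributing it solely to TLR7 engagement.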